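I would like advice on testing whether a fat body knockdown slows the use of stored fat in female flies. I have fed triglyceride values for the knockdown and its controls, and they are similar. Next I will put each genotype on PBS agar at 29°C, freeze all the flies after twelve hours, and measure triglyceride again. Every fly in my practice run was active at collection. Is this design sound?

Your fast ends at twelve hours, with all the flies still active, so PBS agar is suitable. That medium misleads when time to death is read as the time that reserves can last, because flies on it may die days early. It can also cut off lipid changes that emerge late in starvation. Your measurement depends on neither, so go ahead.

1. Rear all genotypes at the same density, and match them for age and mating status.
2. Use one batch of PBS agar, with several independent vials per genotype.
3. Start the vials together, and hold temperature and humidity steady.
4. At twelve hours, freeze the fasted flies along with fed siblings, which controls for time of day.
5. Measure triglyceride with a free glycerol blank, and normalise every sample in the same way.
6. Test the interaction between genotype and feeding state, treating vials as replicates.

A smaller drop in the knockdown would support slower net fat loss during an acute fast under these conditions.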